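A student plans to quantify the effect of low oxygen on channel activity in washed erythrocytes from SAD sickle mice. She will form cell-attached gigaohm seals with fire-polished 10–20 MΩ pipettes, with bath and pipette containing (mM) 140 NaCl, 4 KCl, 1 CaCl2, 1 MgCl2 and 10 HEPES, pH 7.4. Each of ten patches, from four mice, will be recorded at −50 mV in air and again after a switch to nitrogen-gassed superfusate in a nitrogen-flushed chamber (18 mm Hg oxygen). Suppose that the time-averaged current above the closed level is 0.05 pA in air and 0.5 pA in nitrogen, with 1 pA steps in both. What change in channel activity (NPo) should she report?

Let's put the relation on the board: mean current above the closed level equals NPo times the single-channel current. Before dividing, we need to know that the extra current really comes from channels.

Could the solution switch or sickling loosen the seal? At 50 mV, a 10 GΩ seal passes about 5 pA, so a change of only 10% would match our signal in size. But a steady leak moves the closed level, and we are measuring above that level. To fool us, the seal would have to flicker in repeated 1 pA steps, the same size as the openings in air. Failing seals usually give drift and ragged bursts of varying amplitude, so that is an unlikely explanation.

Could such a tiny cell run out of ions or lose its driving force? A current of 0.5 pA carries about three million ions per second, against roughly four billion cations in a mouse red cell. That is around 5% per minute, so a long recording could alter the cell's contents somewhat, but the inward current draws on an effectively unlimited pipette supply. The membrane potential could also shift. However, a substantial change in driving force would alter the step size, and we see 1 pA in both conditions.

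Is the oxygen low enough? Mouse blood is half saturated at roughly 40 mm Hg, so 18 mm Hg should deoxygenate most of the haemoglobin, and a single cell equilibrates within seconds once the bath has changed.

So we divide each mean current by 1 pA. She should report that NPo rises from 0.05 in air to 0.5 in nitrogen, an increase of 0.45, or tenfold. These numbers alone don't tell us whether more channels became active or the same channels were open more often.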